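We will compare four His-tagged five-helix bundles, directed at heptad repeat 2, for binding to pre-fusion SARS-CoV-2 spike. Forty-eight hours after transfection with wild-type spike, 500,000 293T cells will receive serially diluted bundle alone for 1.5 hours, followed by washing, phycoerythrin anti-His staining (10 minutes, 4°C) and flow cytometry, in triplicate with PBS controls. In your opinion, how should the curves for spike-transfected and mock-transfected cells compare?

Let's draw the target first. A five-helix bundle has three HR1 helices and two HR2 helices, leaving one groove open for an HR2 segment from spike. We are adding no ACE2 or protease, so we need to ask whether HR2 is reachable without triggering. In pre-fusion spike, it lies in the flexible stalk between the head and the membrane. Glycans and self-association of the stalk may slow binding, but to flatten our curves they would have to keep it hidden almost continuously. With a dynamic stalk, a high-affinity groove and 1.5 hours to capture it, that seems unlikely. Once formed, the complex should survive washing and the brief stain.

Next, we might worry that some spike has already shed S1 and refolded, so that we are really measuring post-fusion binding. Some refolding is likely with wild-type spike. But when we draw that form, its three HR2 segments are packed into its own HR1 grooves in a very stable six-helix bundle. Our probe would have to displace them, so even a sizeable post-fusion population should contribute little signal. It mainly reduces the number of available sites. We could also trap molecules partway through refolding, but without a receptor trigger these should be a minority.

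So we should expect the spike-transfected cells to show a concentration-dependent rise in phycoerythrin fluorescence, approaching a plateau if our series goes high enough. The mock curves should stay near the PBS baseline, perhaps creeping up at the highest concentrations through nonspecific sticking. We can reasonably read the difference as binding mainly to pre-fusion spike and compare the four bundles by their half-maximal concentrations, treating these as apparent affinities.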